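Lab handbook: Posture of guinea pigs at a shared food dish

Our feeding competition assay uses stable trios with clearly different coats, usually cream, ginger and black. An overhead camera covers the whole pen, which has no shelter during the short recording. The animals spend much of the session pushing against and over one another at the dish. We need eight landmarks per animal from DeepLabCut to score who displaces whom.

The usual choice is a multi-animal project, but it drops points and swaps identities when it has to assemble and track overlapping bodies. Additional labeling does little to repair this. Steps 2 and 3 are the essential change.

1. Confirm that each animal is recognizable, since the network needs a visible cue. Coats or small colored tags suffice. For footage of lookalikes, first run a multi-animal tracker with about six points each, as two can fail. Correct its swaps, draw two individually colored points on each animal, and use the marked videos for training and prediction.
2. Create the project with `multianimal=False`. This mode always predicts every named point, so none is lost during assembly.
3. Define a part for each animal and landmark, such as `cream_nose` and `ginger_nose`, making 24. The names now carry identity. Keep skeleton links within animals.
4. Label all three animals in each frame, with plenty of jostling, because those are the poses we need.
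5. Add about 200 frames per round, and stop when held-out accuracy levels off, since further effort buys little.
6. Hand-label held-out crowded and uncrowded scenes. A correct point has the right animal and landmark and lies within your distance tolerance. Calculate target match (correct points / all true points) and prediction match (correct points / predicted points). Choose between models by target match, because prediction match overlooks omissions.
7. Count misplaced points, wrong parts and wrong identities separately, since the first two can increase. Flag jumps and impossible body lengths.
8. Delete intervals when an animal is absent, as it still gets predictions.

Multi-animal mode may be better if animals often hide or leave view, or if wrong points cost more than gaps. Support for this procedure is limited, mainly to mice in DeepLabCut 2.2.3, so never skip step 6.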